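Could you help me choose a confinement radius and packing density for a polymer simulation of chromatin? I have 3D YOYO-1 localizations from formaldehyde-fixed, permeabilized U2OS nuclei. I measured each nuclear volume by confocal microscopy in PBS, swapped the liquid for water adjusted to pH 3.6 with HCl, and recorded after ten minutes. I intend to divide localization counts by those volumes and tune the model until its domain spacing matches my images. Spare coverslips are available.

Reimage before fitting, because sudden acid probably shrank these nuclei by roughly 40%, despite the low salt, and your model would inherit that compaction. Seal spare stained coverslips in fresh PBS with 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose. Allow three to five hours to approach pH 3.7, which distorts much less. For existing recordings, estimate density as N/(0.6 × V), with N localizations and PBS volume V. That factor is thinly supported, so check paired confocal volumes. Rescaling cannot be trusted to recover domain structure.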